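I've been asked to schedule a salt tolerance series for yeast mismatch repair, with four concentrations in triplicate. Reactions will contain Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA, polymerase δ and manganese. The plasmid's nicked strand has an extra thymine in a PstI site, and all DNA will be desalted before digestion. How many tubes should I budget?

Salt inhibiting the digest is the obvious fear, but desalting disposes of it. What remains is that every point rests on fragment length, and a signal defined by size collects everything of that size. Wheat researchers meet this when heavy isotopes of acetylated cell wall fragments pass for scarce ferulate-bearing ones in mass images.

My bands will collect unrepaired molecules too. PstI nicks their insertion-free strand, and a nearby Mlh1-Pms1 nick opposite breaks them without synthesis. If nicking tolerates salt better than synthesis does, I could report repair where none survives.

Each concentration therefore needs its own background, lacking polymerase but retaining Msh2-Msh6 and everything else. That makes twelve complete tubes and twelve blanks, with percent cleaved subtracted pairwise and both values reported. I won't subtract tubes without Msh2-Msh6, since unleashed strand displacement could make the background too large. To test mispair dependence, I'll add a triplicate at standard salt with the binding-defective Msh2-Msh6(F337A), which still curbs displacement. I'll budget 27 tubes.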